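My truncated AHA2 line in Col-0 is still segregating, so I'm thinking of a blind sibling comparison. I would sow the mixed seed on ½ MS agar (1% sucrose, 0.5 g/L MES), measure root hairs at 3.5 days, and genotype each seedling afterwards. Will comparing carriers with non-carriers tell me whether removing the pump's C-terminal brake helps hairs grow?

Only if you split the seed between your recipe and one with 10 mM MES. Young truncation seedlings acidify weak buffer, leaving their hairs shorter than wild type, while strong buffer lets them exceed it. Blinding and sibling controls cannot remove that effect.

Set both media to pH 5.7, balance their potassium, and space the seedlings well apart. Score finished hairs at an identical age, then genotype and test whether the carrier effect differs between media, counting each seedling once. Should it diminish or reverse, conclude that the hair response depends on buffering.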